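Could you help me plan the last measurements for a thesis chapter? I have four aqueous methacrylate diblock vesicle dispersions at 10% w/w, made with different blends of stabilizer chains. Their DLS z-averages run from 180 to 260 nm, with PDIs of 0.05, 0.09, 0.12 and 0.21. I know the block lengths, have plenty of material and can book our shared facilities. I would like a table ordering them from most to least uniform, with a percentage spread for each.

Build that table from small-angle X-ray scattering (SAXS), backed by microscopy. Your 0.21 sample is probably broad, but the other three could fall in any order. PDI is extracted from a subtle feature of a signal that favors large particles, so being below 0.1 is no assurance of uniformity, and √PDI is no dependable percentage.

1. Put all four on TEM grids. Look for spheres, worms and widely varying vesicle sizes. Small spheres contribute so little scattering that a convincing SAXS fit cannot rule them out.

2. Dilute to about 1% w/w for SAXS. Ask for a lowest q below π/R, where R runs from the vesicle center to the middle of the membrane. For your largest vesicles, aim comfortably under 0.025 nm⁻¹.

3. Inspect the curves. Repeated fringes point to a tight distribution, and faded minima suggest a wide one. The minimum near 2π/T belongs to the membrane thickness T, so keep it separate.

4. Fit a vesicle model, giving R and T their own Gaussian distributions. Set the stabilizer's radius of gyration to Rg = √(contour length × Kuhn length/6). Model instrumental smearing or drop the affected points by the beamstop. Multilamellar or aggregated samples require another model.

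5. Order the table by σR/R, the fitted standard deviation of the radius over its mean, and flag any mixed morphologies. Values in the mid-teens of percent are relatively narrow, and those near 30% are broad. These guides rest on limited, model-dependent evidence, so compare your fits with your images.

6. Check 2(R + T/2 + 2Rg) against each z-average. Expect close agreement for uniform samples and higher DLS values for large, broad ones. A match supports only the size.

If you cannot get SAXS time, measure several hundred vesicles from each dispersion, ideally by cryo-TEM since drying distorts them. If DLS is all you obtain, tabulate its results and state that the order of the three similar samples is unknown.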